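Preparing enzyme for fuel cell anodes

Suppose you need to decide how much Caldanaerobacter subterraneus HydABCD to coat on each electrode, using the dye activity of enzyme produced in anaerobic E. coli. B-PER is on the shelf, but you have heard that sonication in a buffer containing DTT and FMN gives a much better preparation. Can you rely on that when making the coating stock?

1. Sonicate in the complete buffer: 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I. B-PER yields purifiable protein with over fortyfold lower activity.
2. Pulse at 20% amplitude, 5 seconds on and 5 off, for 40 minutes overall. Limit oxygen with nitrogen-saturated buffers and argon flushing throughout.
3. Omit nothing. The full procedure gives active HydABCD, whereas a trimmed version might not.
4. Assay the purified stock, and set electrode loading from its activity per milligram.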